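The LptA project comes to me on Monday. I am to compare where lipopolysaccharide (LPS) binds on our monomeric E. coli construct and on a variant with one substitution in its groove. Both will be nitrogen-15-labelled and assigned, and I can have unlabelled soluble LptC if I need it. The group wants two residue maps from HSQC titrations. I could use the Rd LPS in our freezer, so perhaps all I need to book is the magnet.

On reflection, the freezer stock is a poor default. Rd is rough LPS, lacking O-antigen, and rough material can leave real binders looking inactive even in detergent. Two blank maps would tell me nothing about the substitution. Smooth LPS does give mappable shifts in monomeric LptA, so I'll start there and check that the variant follows. That doesn't prove smooth is better under equal conditions, and the cause of the contrast is unresolved.

First I need laboratory-purified O157:H7 LPS, since I can't assume that catalogue material or another serotype behaves alike. Everything goes into 50 mM sodium phosphate, 150 mM NaCl, pH 8. The working range is 25–45 °C, and I'll hold 35 °C.

Each protein gets a baseline spectrum, then 0.1 mg/mL LPS, with a twin tube receiving only buffer. Before I pipette again, every time, I'll divide each peak's height by its baseline height. Smooth LPS wipes out entire domains' signals in galectin-3 and α-synuclein, probably through micelle binding. Should mine vanish that way, I can claim only a domain, and a smaller dose may not bring out shifts.

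With steady heights, I'll go through 0.3 and 0.5 to 0.8 mg/mL. I won't wait for a plateau or extract a Kd from total LPS, which is aggregated even when smooth. I'll flag shifts beyond two standard deviations, possibly a mere 0.02 ppm, and see whether they gather on the structure. Then I'll repeat with LptC present, as complexes can reveal interface shifts missing from the separate partners.

If the group wants Rd, I'll titrate both forms in identical detergent-free buffer. That tells me which works, though not why. Rd stays if it gives clustered, dose-dependent shifts with intensities intact. If neither changes the spectrum, I'll try another assay. If only smooth works, I'll draw both maps with it and label the patch as LPS-responsive, without attributing it to lipid A.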